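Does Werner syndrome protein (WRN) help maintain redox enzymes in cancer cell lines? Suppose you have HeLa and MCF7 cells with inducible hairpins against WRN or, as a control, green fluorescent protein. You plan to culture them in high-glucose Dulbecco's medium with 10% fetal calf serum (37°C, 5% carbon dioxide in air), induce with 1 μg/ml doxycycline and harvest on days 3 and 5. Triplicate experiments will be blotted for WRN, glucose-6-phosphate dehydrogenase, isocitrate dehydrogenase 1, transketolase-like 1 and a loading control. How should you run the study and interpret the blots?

Your signal begins with the hairpin removing WRN message, after which existing WRN must decay before any downstream enzyme can fall. Stable enzymes disappear largely by dilution through division, so they may lag. Five days allows roughly three to five doublings in control cells, enough to reveal a substantial loss of synthesis, although an unchanged day 3 band would mean little.

At harvest, nuclear WRN can stay in the pellet after gentle lysis while the cytosolic enzymes are recovered. Whole-cell SDS lysis largely removes that risk. On the membrane, the least certain signal is transketolase-like 1, which can be scarce and resembles abundant transketolase. Even modest cross-reactivity could dominate that band, so confirm its identity by knockdown before interpreting it.

Run the study as planned, giving both hairpin groups doxycycline, refreshing it about every two days and harvesting subconfluent cultures at similar densities. Quantify within the linear range, check your loading control against total protein, and compare WRN with GFP hairpins within each line and day. If WRN is well depleted and an enzyme reproducibly falls, especially further by day 5, that supports WRN helping to maintain its abundance, directly or through altered growth. A second hairpin or rescue would confirm specificity. Unchanged bands argue against a requirement over this period, and a fall in only one line suggests dependence on cell context. Claims about redox function would need enzyme activity or NADPH measurements.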